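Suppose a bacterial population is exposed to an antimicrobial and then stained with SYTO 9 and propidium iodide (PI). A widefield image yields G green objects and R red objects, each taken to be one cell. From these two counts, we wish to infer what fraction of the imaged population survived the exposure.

Intact cells, numbering I, fill with green. Damaged cells retaining nucleic acids turn red. Another H damaged cells, apparently emptied, bind no PI but keep perimeter SYTO 9, which PI cannot replace. Blurring fills these rings, so G = I+H.

Hence G/(G+R) equals the intact fraction, I/(I+R+H), multiplied by 1+H/I. Because H cannot be negative, the green fraction caps survival, while R/(G+R) is minimum damage. Substantial extracellular PI breaks both bounds by reddening intact cells.

Laboratories disagree on how generally rings occur, so measure H by resolving green cells with structured illumination, and test viability by plating.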